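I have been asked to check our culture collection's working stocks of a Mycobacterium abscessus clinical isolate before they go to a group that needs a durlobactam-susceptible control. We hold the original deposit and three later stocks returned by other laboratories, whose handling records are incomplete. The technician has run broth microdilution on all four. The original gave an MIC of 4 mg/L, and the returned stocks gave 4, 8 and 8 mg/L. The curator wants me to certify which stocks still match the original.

My first thought is to pass all three, since one doubling is ordinary assay variation. But would this assay show a stock that had changed? In M. abscessus, acquired durlobactam resistance, especially through loss of the penicillin-binding protein PonA1, can raise the agar MIC more than sixteenfold while the broth MIC doubles or stays put. A resistant stock could give exactly these numbers, and more broth replicates would not bring it over a fourfold threshold. The certificate has to rest on agar dilution.

1. I will prepare Middlebrook 7H10 agar in 48-well plates, with twofold durlobactam dilutions from about 1 to at least 128 mg/L and drug-free wells.
2. I will adjust the original, the three returned stocks and the type strain to an OD600 of 0.05 and spot 15 µL per well, all in one run.
3. I will incubate for five days at 37 °C, checking that this temperature and endpoint work in our hands. My rule for haze and isolated colonies goes on paper beforehand.
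4. I will read the lowest concentration that prevents visible growth. The type strain should come out near 8 mg/L.
5. I will divide each returned stock's agar MIC by the original's. A ratio of four or more, repeated independently, means reduced susceptibility, and that stock will not ship.

Any shifted stock gets sequenced alongside the original, to rule out a mix-up and to inspect ponA1. An intact gene would not clear it, because other resistant mutants can also look unchanged in broth.

The evidence for this discrepancy comes from one laboratory strain background, and its cause is unknown, so I will record both formats to see how our isolate behaves. My cutoff is a working threshold and has no standing as a clinical breakpoint. For now, I will tell the curator that none of the three can be certified.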